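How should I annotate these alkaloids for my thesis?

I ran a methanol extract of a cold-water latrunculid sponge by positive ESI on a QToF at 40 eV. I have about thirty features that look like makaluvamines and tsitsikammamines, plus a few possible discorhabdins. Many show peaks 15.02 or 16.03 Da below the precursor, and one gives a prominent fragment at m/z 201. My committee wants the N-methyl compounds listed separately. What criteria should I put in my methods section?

Require either an N-methyl reference spectrum match or a CH₂ increase in both the precursor formula and the class-specific core fragments. Your 15.02 and 16.03 losses are insufficient, however accurately measured. Even makaluvamine I, which contains no methyl, loses •CH₃ and CH₄. The core seems to rearrange by an unknown mechanism.

Start by checking known compounds to see how far your masses are offset. Below, four-decimal values are calculated, while two-decimal values are approximate and may be tens of ppm low.

Next, establish each family. Look for HCN and CH₃NO losses for unbranched makaluvamines, CO losses for similarly small damirones, m/z 211.04 for tsitsikammamines, and m/z 249–251 for discorhabdins.

Then seek the 14.0157 Da increment relative to that family's unmethylated parent. Along with the heavier precursor, a methylated makaluvamine should show its core at 202.0975 rather than 188.0818. A methylated tsitsikammamine should give 159.05 rather than 145.03.

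Before accepting a shift, allow 77.9105 Da per retained bromine and consider O-methyl, S-methyl and side-chain remnants. Your m/z 201 deserves care, because unmethylated makaluvamine D produces that ion by losing •C₇H₇O and keeping one side-chain carbon.

Now make three lists. Features meeting the criteria are "putative N-methyl". Those whose formula and fragments, or reference match, indicate no methyl are "putatively unmethylated", regardless of methyl loss. All others are unassigned. Expect that last list to include discorhabdins, for which no N-methyl marker is established, and any putative 16,17-dehydro tsitsikammamines, which lack these marker ions.

Finally, inject makaluvamines A and I to confirm that your criteria call only A methylated. Intensity of methyl loss becomes usable only if several methylated and several methyl-free standards separate cleanly within the family.

Tell your committee that this is an unvalidated scheme resting mostly on putative annotations from a single instrument and energy. Proving the position takes NMR, or agreement with a standard in both retention time and spectrum.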